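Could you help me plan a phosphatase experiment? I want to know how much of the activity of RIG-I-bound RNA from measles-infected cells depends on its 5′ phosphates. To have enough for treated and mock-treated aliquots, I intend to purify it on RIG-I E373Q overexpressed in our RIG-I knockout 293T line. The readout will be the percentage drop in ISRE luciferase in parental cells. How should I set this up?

Change the bait to wild-type RIG-I first. E373Q gives you about three times the RNA, but expect it to read near background at a dose where wild-type pulldown RNA works, probably because host RNA takes the place of viral RNA on the mutant. Your mock-treated aliquot would have no signal for the phosphatase to remove.

Pool wild-type pulldowns if material is short, and confirm that 250 ng per well stimulates above a GFP pulldown. Then treat or mock-treat that RNA, repurify both aliquots, and calculate the drop from background-subtracted signals at equal doses.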